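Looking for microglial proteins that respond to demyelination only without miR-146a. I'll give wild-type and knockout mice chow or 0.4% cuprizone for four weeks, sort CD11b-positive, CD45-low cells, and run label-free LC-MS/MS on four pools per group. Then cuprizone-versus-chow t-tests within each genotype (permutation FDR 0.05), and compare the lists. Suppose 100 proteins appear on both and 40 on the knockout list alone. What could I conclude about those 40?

Appearing on one list alone means that a protein passed the threshold in knockouts and missed it in wild types. It does not show that the responses differ. A protein could double in both genotypes, with adjusted values of 0.03 and 0.08, and be counted among the 40.

This effect could readily explain the whole set. With four pools per group and label-free variability, power for moderate changes is limited. As a rough illustration, if 200 proteins responded identically in both genotypes and each had a 70% chance of detection, about 98 would appear on both lists and 42 on the knockout list alone. Missing values, or greater scatter in the wild-type pools, would add to this.

The 40 can therefore be described as cuprizone-responsive in knockout microglia, but not as responding only without miR-146a. Many probably respond in both genotypes. All 16 pools should be analysed together, testing the genotype-by-diet interaction with FDR control across all quantified proteins, and the two fold changes should be plotted against each other. A knockout-only response requires both a significant interaction and a wild-type confidence interval narrow enough to exclude a meaningful change.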